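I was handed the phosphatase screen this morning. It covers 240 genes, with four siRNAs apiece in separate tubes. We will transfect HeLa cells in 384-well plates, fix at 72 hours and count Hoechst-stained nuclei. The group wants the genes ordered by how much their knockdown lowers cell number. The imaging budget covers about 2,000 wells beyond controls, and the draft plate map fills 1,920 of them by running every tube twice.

What do I owe them? Just one number per gene. The draft spends nearly everything resolving individual sequences that I would immediately average. Four siRNAs sharing a well can give an equally reproducible ranking, perhaps because each one's off-target activity is diluted while all attack the same transcript.

So I'll mix them at 5 nM each and do two independent transfections, which takes 480 wells. I'll convert counts to y = log2(count + 1), then use each plate's library wells to get z = (y − median)/(1.4826 × median absolute deviation). That assumes most phosphatases barely affect growth. I'll rank by mean z.

Would a third run help? Hardly, if the first two agree. My biggest error belongs to the sequences and will return every time I use them. The spare wells should test fresh siRNAs, individually, starting with my leading genes.

Some labs have done better with singles, so I'll also run a subset both ways, twice each, and correlate the scores with averages from another supplier's siRNAs. I'll switch only if singles clearly win after bootstrapping over genes.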